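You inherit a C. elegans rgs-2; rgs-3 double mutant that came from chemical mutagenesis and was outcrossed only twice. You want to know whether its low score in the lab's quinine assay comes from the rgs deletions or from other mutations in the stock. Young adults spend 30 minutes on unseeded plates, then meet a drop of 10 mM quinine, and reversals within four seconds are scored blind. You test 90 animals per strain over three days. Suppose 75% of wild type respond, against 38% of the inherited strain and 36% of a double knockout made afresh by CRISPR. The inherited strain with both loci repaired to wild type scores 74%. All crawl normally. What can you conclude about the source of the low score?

Two outcrosses would leave plenty of mutagen-induced changes, so the inherited strain's 38% against 75% cannot identify the cause alone. The other strains separate the possibilities. Fresh deletions without that background give 36%, while the inherited background with both loci repaired gives 74%. The defect follows the rgs genotype in both directions.

With 90 animals per strain, each percentage has a standard error of about five points. A gap of nearly forty points is far beyond that, even allowing for some variation between days. The differences of one or two points within each pair mean nothing, although a small background contribution could hide inside that uncertainty.

What gets counted is backward movement within four seconds, which can also follow the mechanical disturbance of a drop or occur spontaneously. Those reversals could contribute to every score, but they would not make an unrelated mutation track the edited loci. Poor movement could conceal detection of quinine, yet normal crawling argues against a gross motor problem. Feeding state alters avoidance, but all strains spend the same thirty minutes off food, and blind scoring guards against generous calls.

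Could the editing mislead me? An off-target change would have to reproduce the defect in the fresh knockout, while a separate accident cured it in the repaired strain. That is far-fetched. A linked mutation, which outcrossing might easily retain, should also survive precise repair, so linkage does not explain the recovery either.

I conclude that loss of rgs function causes the low score under these conditions, with no detectable contribution from the other mutations in the stock. I am very confident of that and would need no further outcrossing or sequencing to report it. The claim concerns reversal in this assay, since these comparisons do not show whether one deletion or both are required, or whether the defect lies in sensing quinine or in the circuitry acting on it.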